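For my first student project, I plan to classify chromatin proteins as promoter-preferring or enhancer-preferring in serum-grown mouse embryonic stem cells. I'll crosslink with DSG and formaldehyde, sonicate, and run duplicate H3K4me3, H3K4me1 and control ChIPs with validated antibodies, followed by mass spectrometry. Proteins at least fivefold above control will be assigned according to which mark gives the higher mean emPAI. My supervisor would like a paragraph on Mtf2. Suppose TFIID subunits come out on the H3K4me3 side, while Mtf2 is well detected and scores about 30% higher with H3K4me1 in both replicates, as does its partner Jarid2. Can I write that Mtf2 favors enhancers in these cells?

Let's first ask whether the difference is real. Validated antibodies and the fivefold threshold argue against background binding. Since emPAI is a coarse measure, and the two ChIPs may recover different amounts of chromatin, 30% is a small margin. Still, both replicates agree and Jarid2 follows, so suppose we accept that more Mtf2 comes down with H3K4me1.

To turn that into an enhancer preference, we need H3K4me1 to mean enhancer at the places where Mtf2 sits. The shorthand works for active genes, whose promoters carry abundant H3K4me3 while their enhancers carry mainly H3K4me1. TFIID occupies those active promoters, so its behavior confirms that the method works for that class of site.

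Mtf2 and Jarid2, however, are accessory subunits of PRC2, and Mtf2 helps recruit the complex to unmethylated CpG islands. In serum-grown embryonic stem cells, many of these are bivalent promoters, carrying H3K27me3 with modest H3K4me3 and appreciable H3K4me1 across or beside them. Our H3K4me3 pull-down will be dominated by active promoters with little PRC2, while our H3K4me1 pull-down can recover crosslinked fragments from bivalent ones. We could therefore see this ratio even if all the Mtf2 were at promoters. Jarid2 would follow because it shares those sites, and replication would reproduce the same ambiguity. PRC2 does occupy some poised enhancers, but mass spectrometry gives us no genomic coordinates with which to separate them.

Writing that Mtf2 favors enhancers thus carries a high risk of mislabeling a Polycomb promoter protein. We should write that it was recovered with both marks, slightly more with H3K4me1, which is compatible with binding at bivalent promoters. Before assigning it to either class, we should compare existing Mtf2 ChIP-seq peaks from serum-grown cells with transcription start sites and distal enhancers.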